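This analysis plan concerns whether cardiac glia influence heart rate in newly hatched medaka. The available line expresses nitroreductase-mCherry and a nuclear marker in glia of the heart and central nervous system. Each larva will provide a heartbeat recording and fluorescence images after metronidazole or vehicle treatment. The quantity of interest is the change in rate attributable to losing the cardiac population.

A simple comparison after immersion would wrongly assign the effects of all glial loss to the heart. We will therefore deliver metronidazole through the caudal vein. In young zebrafish, this can deplete cardiac cells without detectable retinal depletion. That evidence covers one driver, so medaka will require their own pilot of dose and timing.

Neither body-averaged concentration nor neural permeability will be grounds for rejecting the route. The heart receives the injection before it disperses, and the nervous system may receive too little for ablation.

For heart and retina separately, loss will equal 1 − treated mean / vehicle mean, using background-corrected mCherry and vehicle-injected controls. Nuclear counts will verify depletion. We will select the lowest dose that depletes the heart, reducing it if both organs dim. Group size will be 16 × (standard deviation / smallest important difference)², based on retinal variability.

We will claim selectivity only if the retinal confidence interval excludes a prespecified unacceptable loss and brain imaging agrees. Any rate change must also appear after separately controlled laser ablation of the cardiac cells.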